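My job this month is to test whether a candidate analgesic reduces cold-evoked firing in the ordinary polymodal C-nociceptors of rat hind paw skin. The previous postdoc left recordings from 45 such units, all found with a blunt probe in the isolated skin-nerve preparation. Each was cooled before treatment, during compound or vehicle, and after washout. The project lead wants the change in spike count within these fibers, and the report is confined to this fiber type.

A few dozen probe-found units and an intervention against cold responses make me stop and think about sampling. That combination causes trouble when someone takes the firing that remains as the cold sensitivity of the whole nerve. Scarce, powerful responders may never have reached the electrode, even if they are sensitive to touch. Finding them takes an additional pass with ice held over skin kept at 33–35°C.

Here the report covers only ordinary polymodal nociceptors. They are plentiful, a probe finds them readily, and each one is compared with its own earlier response. An unrecorded class elsewhere in the nerve cannot alter what the compound did to them, so the existing search is sufficient.

I will check that spike shape and cooling ramps stayed stable, count spikes over the same window in every run, and calculate each unit's change from baseline. I will then compare compound with vehicle, allowing for units that came from the same rat, and see whether firing recovers on washout. No further recordings are needed for sampling reasons.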